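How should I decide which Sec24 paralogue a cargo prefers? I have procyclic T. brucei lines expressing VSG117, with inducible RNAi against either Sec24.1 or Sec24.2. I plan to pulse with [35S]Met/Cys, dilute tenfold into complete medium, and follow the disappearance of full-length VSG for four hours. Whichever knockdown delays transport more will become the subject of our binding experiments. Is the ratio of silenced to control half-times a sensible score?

Yes, but change the chase before trusting either half-time. In these lines, dilution alone lets the labeled VSG signal climb for roughly 30 minutes, probably because the cells go on building label into protein. The climb conceals early loss and makes transport look too slow. You cannot count on that error canceling in a ratio, so it could distort your ranking.

Put cycloheximide in the chase medium for all four cultures, meaning both lines with and without induction. Pick one final concentration from the customary 10–100 µg/mL range. Sample at 0, 10, 20, 30 and 60 minutes, then hourly, and immunoprecipitate VSG from cells and medium.

Look first at the early totals, counting both cellular VSG and released fragments. If they still climb, adjust the dose within that range and repeat before scoring anything. If they do not, fit the full-length decay, calculate each half-time as ln(2)/k from its rate constant, and form your ratios. Provided the knockdowns are comparably effective, take the paralogue with the reproducibly larger ratio into the binding experiments.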